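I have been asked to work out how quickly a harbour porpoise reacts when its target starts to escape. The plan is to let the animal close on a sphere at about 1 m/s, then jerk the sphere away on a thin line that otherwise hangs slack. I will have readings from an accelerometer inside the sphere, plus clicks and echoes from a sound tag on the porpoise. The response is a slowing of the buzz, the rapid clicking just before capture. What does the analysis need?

I should report latency from three moments: accelerometer onset, first echo change and range reversal. Onset alone is tempting, but on a slack line it can come about 100 ms before the reversal. Porpoises slow their clicking about that long after the reversal, so my choice of zero could double the answer.

The sensor might be picking up tightening and rotation that barely alter the echo, or the sphere might already be moving detectably as it gathers speed. Onset can therefore be too early and the reversal too late. My steps will be these.

1. I synchronise the accelerometer and tag, bandpass the audio at 100–250 kHz, take the Hilbert envelope and stack click-aligned segments into an echogram.
2. I keep pulls in which the sphere outruns the porpoise, giving a V-shaped trace. I mark onset, the first departure of echo range or level from its trend, and the reversal at the apex.
3. With the apex as zero, I score the proportion of inter-click interval changes that are positive in 50 ms bins, out to 500 ms on either side.
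4. I estimate chance from 1,000 random trial pairings, applying one trial's delay from buzz start to zero to the other's buzz.
5. I take the first bin in which more than 95% of observed proportions exceed the randomised ones, and give its delay from each mark.

Evidence for the lead is thin, so before relying on one latency I will compare the marks over 10–20 of our pulls. If the lead is large, I will add a few trials that only take up slack. Should those draw more responses than no-pull trials, I will remove that cue or report a range. Provided the animal ignores take-up, I will use the apex and state the lead if the echo holds its trend until just before it. If the echo departs well before, I will time from that departure.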